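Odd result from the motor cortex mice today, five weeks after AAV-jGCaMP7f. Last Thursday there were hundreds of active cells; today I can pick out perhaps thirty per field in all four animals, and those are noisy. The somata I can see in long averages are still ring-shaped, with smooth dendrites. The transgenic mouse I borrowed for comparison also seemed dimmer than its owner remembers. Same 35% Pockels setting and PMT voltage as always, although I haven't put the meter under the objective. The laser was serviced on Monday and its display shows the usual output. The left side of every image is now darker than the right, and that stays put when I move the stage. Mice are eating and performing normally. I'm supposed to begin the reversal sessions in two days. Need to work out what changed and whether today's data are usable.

My best bet is that Monday's service shifted the beam, so it's now clipping somewhere or entering the scanners off centre. The shading stays with the microscope, all four mice changed together, and the borrowed one seems dim too. Ring-shaped somata and smooth dendrites argue against toxicity. The laser display says nothing about what reaches the sample, and a 30% power loss would halve my signal.

Before adjusting anything, I'll measure power under the objective at 35%, compare it with the last logged value, and image a uniform fluorescent slide. If power is low or the gradient appears, I'll measure before and after the Pockels cell and check the alignment irises at low power, with eyewear. Then I'll have the beam walked back, confirm that it fills the back aperture centrally, and recalibrate the Pockels cell. Simply raising the power would leave the clipping in place.

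If power and alignment are fine but the slide is dim, I'll check the wavelength and dispersion setting and ask the engineer about mode locking, since longer pulses cut the signal at the same average power. They wouldn't explain the gradient, though, so if that persists I'll look for a bubble or dirt on the objective, or a partly seated dichroic or filter.

Today's behaviour is usable, but I should keep the imaging out of comparisons of active cell counts, amplitudes or tuning across days. Flat-field correction can't restore the lost signal to noise. Strong responses on the brighter side may still support flagged, within-session analyses.

I'll contact the engineer today and aim to repeat the baseline tomorrow. Reversal can start once the slide looks even and a familiar field matches last Thursday's brightness and activity. Otherwise I'll keep the mice on the current task and delay, since I only get their first reversal once. A weekly power reading and slide image will catch this sooner next time.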